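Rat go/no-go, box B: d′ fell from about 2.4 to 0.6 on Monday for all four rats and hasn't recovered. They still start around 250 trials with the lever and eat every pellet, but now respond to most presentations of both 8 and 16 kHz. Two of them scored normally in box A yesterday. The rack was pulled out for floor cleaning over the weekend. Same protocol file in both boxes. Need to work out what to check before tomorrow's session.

My best bet is that box B's speaker connection was disturbed when the rack moved, leaving the tones absent, faint or distorted. Normal scores in box A clear the rats, and the lever and feeder evidently work. Rats that can't hear the cue usually respond to everything, since that still earns pellets.

Start by playing both tones through the task software and recording at head position in each box, using a microphone and spectrum display that cover 16 kHz. Don't rely on your ears or a basic sound meter at that frequency. Then work through these:

1. If the tones are missing or weak, reseat every connection from sound card to speaker. Check amplifier power and gain, and look for pinched cables, wiggling them during playback to expose intermittent faults.

2. If the sound comes from the wrong place, look for a plug returned to the wrong socket. The computer may also have switched output device after being unplugged. Run both boxes together to confirm that each gets only its own tones.

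3. If the tones are distorted or buried in noise, check for excessive gain, a knocked speaker or hum from rearranged power leads. Swap the speaker, cable and amplifier with A's one at a time to find the faulty part.

4. If the sound matches A within about 3 dB, run 20 trials by hand. Confirm that withholding is logged correctly and that no-go responses trigger the timeout and no pellet. A flickering response sensor can record responses the rat never made, and needs realigning or reconnecting.

If it isn't fixed by tomorrow, run everyone in box A in shifts, because more sessions without a usable cue will train them to ignore the tones. After the repair, try your best rat first and allow a few sessions for false alarms to settle. Exclude box B's data from Monday onwards, and label the plugs and mark the gain setting before the next cleaning.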